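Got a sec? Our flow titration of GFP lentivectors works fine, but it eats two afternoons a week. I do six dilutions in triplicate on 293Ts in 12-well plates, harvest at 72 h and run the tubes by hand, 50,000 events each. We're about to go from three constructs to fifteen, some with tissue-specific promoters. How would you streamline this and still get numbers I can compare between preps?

I'd move to 96-well plates, drop the triplicates and include a reference virus in every run. The tissue-specific constructs will also need a DNA-based titer, because GFP in 293Ts will underestimate them.

1. Seed about 10,000 cells per well the day before, and count spare wells at transduction. Keep the volume, polybrene concentration and harvest time fixed, since all affect the titer.

2. Run four fivefold dilutions in single wells, centered on your usual range. Fifteen preps, a reference and untransduced controls fit on one plate. Add a duplicate plate when precision matters.

3. At 72 hours, trypsinize with a multichannel and collect 10,000 single cells per well, using a plate loader if you can borrow one. At 5% positive, counting error is under 5% of the result. Fixing in 2% PFA lets you read them when convenient.

4. Calculate from wells that are about 2 to 20% positive, where most positives carry one copy. TU/mL is cells at transduction times fraction positive, divided by mL of undiluted virus. If you're stuck with tubes, stop once you have two usable dilutions.

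5. For tissue-specific vectors, measure copies per cell by ddPCR or qPCR, using a shared sequence such as psi or WPRE against a host gene. Treat the virus with Benzonase and passage the cells for 10 to 14 days to clear plasmid and unintegrated DNA. Substitute copies per cell for fraction positive, allowing for 293Ts being roughly triploid.

6. Freeze a large batch of constitutive GFP vector in single-use aliquots as your reference. Normalize to it, and repeat runs where it shifts more than twofold. Titer every prep after one thaw, as you'll use it.

If all fifteen must be compared directly, use PCR for all of them, batched every other week, because DNA and GFP titers aren't interchangeable. A p24 ELISA is handy for same-day production checks, but it also counts noninfectious material.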